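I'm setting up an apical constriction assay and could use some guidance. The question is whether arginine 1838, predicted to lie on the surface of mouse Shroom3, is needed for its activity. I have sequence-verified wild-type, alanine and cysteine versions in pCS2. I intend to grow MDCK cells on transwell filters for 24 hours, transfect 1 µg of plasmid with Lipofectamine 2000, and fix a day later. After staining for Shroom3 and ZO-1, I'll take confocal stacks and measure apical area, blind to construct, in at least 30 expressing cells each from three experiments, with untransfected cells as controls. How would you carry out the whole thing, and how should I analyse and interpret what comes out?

Plasmid must enter a cell, yield protein and place that protein apically before the ZO-1 outline shrinks. Uptake varies widely between cells, so dose could influence area. However, mimicking inactivity would require consistently much less variant protein, which is unlikely for surface substitutions in the same vector. The Shroom3 stain also reveals each cell's dose and localisation.

At measurement, strongly constricted cells could be overlooked, or their neighbours stretched. Selecting cells by Shroom3 signal and using non-adjacent controls keeps both errors small.

The design should work. Seed densely enough for confluence at transfection, fix the next day, stain together and image at fixed, unsaturated settings. Trace ZO-1 at the junctional plane, and divide each area by the mean for untransfected cells on that filter. Record total cellular Shroom3 fluorescence, since constriction itself concentrates the apical signal. Compare the three experiment means across constructs, checking that differences persist over overlapping expression levels. Wild type should markedly reduce area. If both variants localise apically yet leave areas near control, arginine 1838 is needed for constriction. Intermediate areas indicate partial function, while a cysteine-only defect implicates that particular substitution.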